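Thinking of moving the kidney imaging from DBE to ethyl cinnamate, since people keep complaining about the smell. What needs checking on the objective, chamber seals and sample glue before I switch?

The switch is usually easy, and seals and glue are the likeliest snags, since surviving DBE doesn't guarantee surviving an ester.

Optically, little changes, as the refractive index is about 1.558 against DBE's 1.562. Ask the manufacturer to confirm that your exact objective or dipping cap, including its cement, tolerates ethyl cinnamate. Then touch up the correction collar and sheet focus.

For seals, PTFE and perfluoroelastomer are the safest choices. Test Viton and silicone, and avoid nitrile, acrylic and polystyrene. Soak a spare seal for a week and check for swelling, softening or weight gain. Ask about any window adhesive too, then leave the filled chamber in a tray overnight, off the microscope.

Test your glue by mounting a spare cleared kidney, soaking it for longer than your longest session, and checking for haze, loosening and drift. Fully cured cyanoacrylate gel often holds well enough, and a clamp or screw holder is the fallback.

Move kidneys already in DBE through two or three changes over a day or two to avoid refractive streaks, and compare one before and after. Keep ethyl cinnamate at room temperature because it freezes at around 7°C, and finish any ongoing quantitative series in DBE. Keep the lids and ventilation as well, since it has its own sweet cinnamon smell.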